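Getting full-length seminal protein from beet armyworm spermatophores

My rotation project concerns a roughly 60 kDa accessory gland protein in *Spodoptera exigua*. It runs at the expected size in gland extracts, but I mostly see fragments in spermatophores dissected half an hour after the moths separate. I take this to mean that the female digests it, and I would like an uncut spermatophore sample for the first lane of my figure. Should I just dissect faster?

Accepted answer: Even instant dissection gives you a sample that spent its entire formation in the female. You may also be blaming the wrong sex.

Time a virgin pair from the moment they join, coax them apart at five minutes and move the male into a clean cup. This does not doom you to half a spermatophore, because he carries on and completes it by himself. Watch until it stops growing, lift it off with clean forceps and snap-freeze it. Keep that delay brief and equal across samples, and put protease inhibitors in the extraction buffer. There is no established waiting time, so practise first, rejecting anything damaged or underfilled compared with a natural specimen.

Run it alongside virgin male glands, virgin female tract and a freshly dissected spermatophore. Use the glands as your uncut reference, since cleavage can happen even in externally formed spermatophores. Fragments in that external sample would point to a protease he supplies, although brief coupling could leave female traces. Such cleavage is documented for only one protein, so let your blot decide for yours.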